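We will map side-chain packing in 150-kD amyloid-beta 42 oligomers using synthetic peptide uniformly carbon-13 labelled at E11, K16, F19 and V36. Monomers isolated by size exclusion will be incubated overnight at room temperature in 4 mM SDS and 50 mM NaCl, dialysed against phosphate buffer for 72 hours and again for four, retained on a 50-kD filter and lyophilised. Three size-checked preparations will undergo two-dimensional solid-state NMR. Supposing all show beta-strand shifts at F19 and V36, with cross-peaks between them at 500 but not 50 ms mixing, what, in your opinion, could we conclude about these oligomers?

Let's start with what the spectra measure. The shifts report local backbone conformation. Cross-peaks appearing only at 500 ms indicate carbons within roughly 6 to 8 Å, allowing for relayed transfer. F19 and V36 are far apart in sequence, and the phenylalanine ring signals are well separated from the other labels, so we have a credible packing contact.

Could SDS dictate that packing? It may well select the assembly pathway, and dialysis would not necessarily erase that history. Since all three preparations share it, their agreement cannot show that other detergents give the same structure. But we are characterising these particular oligomers, so this limits generalisation without undermining the measurement.

We also size the material in solution but measure it dry. To mislead us, drying would have to create the strands and contact in a substantial share of the peptide. It more likely broadens lines while preserving an existing beta-sheet core, and sizing a redissolved portion would check for irreversible aggregation.

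Finally, every peptide carries both labels, so transfer within one molecule and between neighbours gives the same peaks. That prevents us from claiming a hairpin or a particular strand registry.

We can conclude that these oligomers reproducibly contain beta-strand structure at F19 and V36, with those side chains close together, consistent with the central hydrophobic segment packing against the C-terminal region. To learn whether the contact is intermolecular, we would dilute labelled monomer with unlabelled peptide before assembly and look for weakening relative to the intraresidue peaks.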